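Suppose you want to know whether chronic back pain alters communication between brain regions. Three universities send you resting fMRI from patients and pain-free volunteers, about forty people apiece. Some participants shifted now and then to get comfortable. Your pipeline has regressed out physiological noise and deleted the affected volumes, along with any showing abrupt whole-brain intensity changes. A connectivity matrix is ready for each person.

Before comparing groups, ask whether those matrices reveal who lost the most volumes. Checking only mean framewise displacement will not answer that. Calculated on surviving volumes, it leaves out the big shifts and never registers how many were deleted for intensity changes.

Give everyone three scores: that mean, their deleted-volume count and their retained proportion. For one university at a time, correlate a score with each connection across participants and plot the density of the coefficients. Draw a second density using randomly reassigned scores. Now integrate whichever curve is lower at each point. You are looking for a shared area above 0.95, and you need it for every score.

A good motion result cannot excuse a poor retention result. When anything falls short, review the denoising, remove corrupted scans and extreme outliers, and calculate all three again. Finish before testing pain effects, and publish the original and final overlaps. Evidence for this cutoff is thin, and exclusions chosen to reach it will naturally flatter it, so show how your conclusions depend on them.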